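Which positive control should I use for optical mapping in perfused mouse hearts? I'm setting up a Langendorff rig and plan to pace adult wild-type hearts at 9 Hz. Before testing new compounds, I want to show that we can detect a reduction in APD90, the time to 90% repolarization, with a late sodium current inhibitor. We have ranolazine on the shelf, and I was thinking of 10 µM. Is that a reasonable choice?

Find out which way it moves APD90 before calling it a control. In isolated ventricular myocytes from young adult male mice, at 1 Hz and 35–37 °C, acute 30 µM ranolazine prolongs APD90. It does so despite blocking late current, and despite the near absence of IKr, the potassium current people usually worry about. Eleclazine at 10 µM shortens APD90 there, including in wild-type cells.

Those findings don't cover your conditions, but don't count on a lower dose, faster pacing or an intact heart to protect you. Map each heart before and during ranolazine, calculate its percentage change, and run vehicle hearts on the same schedule. This reveals the direction of the effect without telling you its cause.

If APD90 falls relative to vehicle, keep ranolazine as your control for those conditions, without claiming selectivity. If nothing changes, verify late current block and try another blocker, since opposing actions may cancel. If APD90 rises, move to 10 µM eleclazine and put it through the same comparison.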